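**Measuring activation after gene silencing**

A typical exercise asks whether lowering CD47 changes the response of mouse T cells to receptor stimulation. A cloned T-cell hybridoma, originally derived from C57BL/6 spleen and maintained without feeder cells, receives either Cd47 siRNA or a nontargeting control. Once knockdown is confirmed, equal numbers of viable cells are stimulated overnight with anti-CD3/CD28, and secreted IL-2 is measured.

Matching total counts is appropriate here. It becomes unreliable with fresh spleen preparations depleted through CD49b, CD11b and B220, because immature NK cells slip through, are more abundant in CD47-deficient animals, and divide during culture. A cloned hybridoma contains no such population, so NK staining and purity corrections are unnecessary.

Include unstimulated wells, verify comparable viability at harvest, and read IL-2 concentrations from a standard curve. Average the technical replicates, then compare knockdown with control across independent transfections, pairing samples by experiment. Confirm any effect with a second siRNA.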